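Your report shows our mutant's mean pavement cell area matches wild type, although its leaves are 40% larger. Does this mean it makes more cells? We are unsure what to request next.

Yes, most likely. If mean cell area is the same throughout a leaf that is 40% larger, it has about 40% more pavement cells. That assumes the sampled fields are representative, since cell size varies with position and leaf maturity. Automated segmentation, if used, can also miss large or highly lobed cells and so hide an enlargement. Ask for the outlines overlaid on a few existing images, and if big cells are missing, for hand tracings of cells chosen independently of the software.

I would request an estimate of pavement cell number per leaf. Supply the same fully expanded leaf, by order of emergence, from about ten plants per genotype grown together, ideally repeated in an independent sowing. Ask for each blade's area and four to six fields covering base, middle and tip on the same surface. Blade area multiplied by pavement cell density (including any cells the software missed) gives the number, with each plant as one replicate. Ask for size distributions and stomatal index too, because extra small cells can hide enlarged ones in an unchanged mean. The existing images may be enough for that check.

If the increase holds, the next request is a time course of young leaves, sampled every two or three days. This distinguishes a larger starting primordium from faster or more prolonged division. EdU labelling or a CYCB1;1 reporter can then confirm where and when cells are cycling.

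Photograph the leaves flat with a ruler before processing, and keep some for clearing. Measuring the palisade layer in those will show whether the extra cells extend beyond the epidermis.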